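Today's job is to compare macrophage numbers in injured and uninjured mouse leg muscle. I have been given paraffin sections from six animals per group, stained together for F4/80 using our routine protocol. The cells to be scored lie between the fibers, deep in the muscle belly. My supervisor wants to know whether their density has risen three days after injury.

Could processing decide which cells I see? That happens with hemocytes on the outside of fly discs, where gentle washing can remove loose bystanders and harsh washing removes recruited cells too. Even there, reports are mixed, and I would check with a wash series.

These macrophages, however, were fixed and embedded within the tissue. There is no loose surface population for washes to sort, so the routine protocol stands. I will check the staining controls, count systematically sampled fields blind, and compare cells per square millimeter with each mouse as one replicate.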